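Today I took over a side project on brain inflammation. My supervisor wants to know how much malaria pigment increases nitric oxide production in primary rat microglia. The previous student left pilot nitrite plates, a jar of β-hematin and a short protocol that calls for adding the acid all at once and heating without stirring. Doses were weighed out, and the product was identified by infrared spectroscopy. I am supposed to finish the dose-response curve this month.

More replicates would only give me a precise curve for this particular jar. That protocol favors aggregates of crystallites near 0.1 µm, whereas parasites make crystals of about 0.5–1 µm, and infrared would pass either. In a mouse macrophage line, the small form boosts IFNγ-induced nitric oxide about three times and the parasite-sized form about twice. Greater surface area is the likely, unproven explanation. Rat microglia may differ, so I need to measure the bias myself.

First comes a controlled batch. I dissolve 500 mg hemin in 100 ml degassed 0.1 M NaOH with 30 minutes of gentle stirring. With the stirrer running, I drip in propionic acid over 20 minutes until the pH is about 4. The stirrer then goes off for 18 hours at 70°C. I wash three times for three hours in 0.1 M sodium bicarbonate, with water in between, follow with three alternations of methanol and water, and dry under vacuum over phosphorus pentoxide.

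Next I check both preparations. Scanning electron micrographs of the new one must show uniform 0.8–1.0 µm crystals. Its Cu Kα (031) and (131) reflections should be about 0.3° wide at half maximum, allowing for our diffractometer, whereas nanocrystals give around 0.8°. If it fails, I start again.

Then both go onto the same plates at 5, 25 and 50 µg/ml, with and without 100 U/ml rat IFNγ. My readout is 24-hour nitrite with crystals plus IFNγ divided by nitrite with IFNγ alone. I also check that crystals alone stay at baseline.

Finally, I need natural pigment beside the validated batch at equal heme doses, so I should request some today. It carries bound lipids and can be stronger than acid-precipitated hemozoin, though the evidence is narrow and omits crystal size. Even if the old jar beats my new batch, it might still understate the real pigment.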